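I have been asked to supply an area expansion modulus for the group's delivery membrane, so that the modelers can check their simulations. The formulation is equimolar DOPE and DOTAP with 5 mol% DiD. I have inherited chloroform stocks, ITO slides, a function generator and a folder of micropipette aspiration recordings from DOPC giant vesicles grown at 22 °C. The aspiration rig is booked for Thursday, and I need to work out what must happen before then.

The modulus depends on having single-walled vesicles to aspirate, and for this formulation that means swelling near 3 °C. Copying the 22 °C preparation would leave me with essentially nothing. The chains would be fluid, but the film also needs to consist of separable sheets. DOPE/DOTAP alone does, while this much DiD promotes bridges between the sheets at around room temperature. If I blamed the charge and only increased the field, I could expect a few multivesicular objects at best.

I will prepare the sample in this order.

1. I will clean the ITO with nitrogen plasma, spread about 15 µL of lipid at roughly 1 mg/mL in chloroform, and dry it under vacuum for 15 minutes.
2. I will close the chamber around a 1 mm spacer and add 150 mM sucrose.
3. I will keep it at 3 ± 1 °C for the full three hours under AC, with a probe on the chamber itself.
4. Across cold runs, I will increase the amplitude from our DOPC setting. I need to log diameters too, since cold swelling with stronger, faster fields may give vesicles too small for my pipettes.
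5. I will treat the viewing glass with 1 mg/mL avidin for 10 minutes and rinse it to reduce sticking.
6. I will move the harvest into osmotically matched glucose, leave it for 30 minutes at 20 °C, and select only settled vesicles.

An empty chamber floor should send me to the temperature log first. Brighter fluid patches or an absence of flickering are no reason to discard a vesicle.

Aspiration can then proceed at room temperature, with the apparent modulus taken from the high-tension slope of tension against area strain. I will standardize and report the thermal history. The bridging explanation is an inference, and I cannot assume that the rewarmed membrane is the simple bilayer being simulated.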